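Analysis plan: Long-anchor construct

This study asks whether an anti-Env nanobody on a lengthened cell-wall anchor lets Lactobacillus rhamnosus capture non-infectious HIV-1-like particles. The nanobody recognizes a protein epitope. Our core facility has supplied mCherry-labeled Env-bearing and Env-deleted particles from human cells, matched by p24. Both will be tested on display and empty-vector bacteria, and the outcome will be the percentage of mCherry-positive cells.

The primary estimate will be display minus empty-vector positivity for Env-bearing particles, bound in PBS, 2% BSA and 50 mM methyl-α-D-mannopyranoside. We will not subtract Env-deleted readings, because those particles can be the stickier stock, probably through host glycoproteins engaging bacterial lectins. BSA leaves such sites free, whereas the sugar competes for them. We expect Env-deleted binding to drop to around a fifth, with capture preserved. Since this is not established across strains, we will first verify it by measuring all four combinations with and without sugar, and report every value.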